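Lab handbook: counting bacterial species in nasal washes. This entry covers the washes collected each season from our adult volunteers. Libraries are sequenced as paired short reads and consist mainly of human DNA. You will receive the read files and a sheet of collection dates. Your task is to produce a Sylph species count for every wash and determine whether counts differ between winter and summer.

1. Secure the inputs, because you need two filtering runs.
2. Filter against T2T-CHM13 with default Bowtie2 and, separately, unpaired `--very-sensitive-local`, keeping only fully surviving pairs. The latter can cut richness by around two-thirds, even in previously cleaned files.
3. Profile both alike and record 1 − (sensitive richness / default richness) per wash. Use real washes, because viral simulations miss this effect, and use counts, because abundance summaries hide rare species.
4. Report the seasonal comparison under each filter, never mixing versions, because neither count is established as the truth.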